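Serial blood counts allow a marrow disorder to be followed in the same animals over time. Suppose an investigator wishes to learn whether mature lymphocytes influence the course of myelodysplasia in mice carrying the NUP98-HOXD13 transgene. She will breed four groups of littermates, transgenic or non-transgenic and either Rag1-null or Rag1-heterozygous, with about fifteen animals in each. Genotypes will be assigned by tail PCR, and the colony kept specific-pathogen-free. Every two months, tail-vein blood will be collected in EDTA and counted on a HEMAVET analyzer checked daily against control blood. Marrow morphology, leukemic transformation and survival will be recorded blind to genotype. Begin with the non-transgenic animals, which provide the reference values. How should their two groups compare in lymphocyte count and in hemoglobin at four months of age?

I'll start with what normally fills the lymphocyte count. An adult mouse has roughly 4,000–9,000 lymphocytes per microlitre, of which about 90% are B and T cells. One working Rag1 allele is enough to make these normally. Without Rag1, antigen receptor rearrangement fails, leaving mainly NK cells, at perhaps a few hundred per microlitre. The analyzer classifies cells by physical properties, so it will count those, along with some misclassified cells, and won't read zero.

Could the knockout leak enough to close the gap? I would need thousands of mature cells per microlitre for that. Leakiness is a feature of scid mice and hypomorphic Rag alleles, whereas a true Rag1 null has no effective route to rearrangement, so I can dismiss it.

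For hemoglobin, I see no comparable dependence, since red cell production does not require mature lymphocytes. Infection could cause anemia in immunodeficient animals, but that is unlikely in a healthy specific-pathogen-free colony. Sampling removes roughly 50–100 microlitres from a blood volume near 2 millilitres, and that loss is replaced well within two months in both groups.

At four months, I therefore expect the non-transgenic Rag1-null mice to have markedly lower lymphocyte counts, roughly 500–1,500 per microlitre against 4,000–9,000 in heterozygotes, with lower total white counts as a result. Hemoglobin should be essentially the same in both, roughly 13–16 g/dL. Each transgenic group should then be compared with the reference group of the same Rag1 genotype.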